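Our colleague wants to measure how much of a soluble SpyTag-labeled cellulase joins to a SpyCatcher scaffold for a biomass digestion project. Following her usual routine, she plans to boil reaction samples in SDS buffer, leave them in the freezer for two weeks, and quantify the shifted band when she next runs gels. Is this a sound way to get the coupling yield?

She should load each sample immediately after boiling. With original SpyCatcher and tagged norovirus-like particles, prolonged storage of denatured samples inflates apparent coupling, according to bench observations rather than published measurements. Soluble cellulase is untested, so the same error is a possibility here, and a gel cannot reveal when a bond formed. Relying on frozen samples would require that they match a fresh aliquot and that separately boiled partners, mixed and stored alike, form no conjugate. It is simpler to run gels on reaction days and report conjugate signal over total cellulase signal, coupled plus uncoupled.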